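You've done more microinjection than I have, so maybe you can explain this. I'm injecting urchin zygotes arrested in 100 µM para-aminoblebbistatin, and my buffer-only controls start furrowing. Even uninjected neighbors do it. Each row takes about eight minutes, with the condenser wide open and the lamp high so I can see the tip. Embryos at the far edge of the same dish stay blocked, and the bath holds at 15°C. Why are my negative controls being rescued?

Most likely your microscope light is inactivating the drug in the field you're injecting. Uninjected neighbors furrow, so it isn't the puncture or injected buffer, and the distant embryos show that the drug works outside the beam. Although para-aminoblebbistatin is described as photostable, intense white light can release urchin zygotes from its block in less time than you spend on a row. They furrow promptly, probably because myosin and actin are already gathered at the equator.

Close the field diaphragm to just the area you need, turn the lamp down, and partly close the condenser aperture, which usually makes the tip easier to see anyway. Set up the needle away from the embryos, inject shorter rows of a minute or two each, and keep the dish dark otherwise. An orange or red long-pass filter, cutting off below about 550 nm, may also help, though the responsible wavelengths are uncertain.

Before injecting again, test this without a needle. Give one row eight minutes of your usual light, give a well-separated row eight minutes of dimmed, filtered light, and leave a third unlit. If only the first furrows, you have your cause and your fix.

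If both lit rows furrow, try dimmer, shorter exposures to find a safe working time. Check local heating too, because the bath can read 15°C while the illuminated spot is warmer. Measure there with a fine thermocouple, and add a heat filter or try a red LED. If neither furrows, check whether the needle is streaming drug-free buffer over the row. Dye in the needle will show this, and lowering the balance pressure should stop it. Follow the furrows to completion too, with brief, dim looks, since partly inhibited zygotes can start furrows that later regress.

Should escape persist, inject in plain seawater soon after fertilization, then change to fresh drug in the dark about 60 minutes before first cleavage for purpuratus, or less for faster species. Your current vial is fine. Don't count any rescue in your experimental injections so far, as those embryos had the same exposure. Repeat them once buffer controls and their neighbors stay blocked.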